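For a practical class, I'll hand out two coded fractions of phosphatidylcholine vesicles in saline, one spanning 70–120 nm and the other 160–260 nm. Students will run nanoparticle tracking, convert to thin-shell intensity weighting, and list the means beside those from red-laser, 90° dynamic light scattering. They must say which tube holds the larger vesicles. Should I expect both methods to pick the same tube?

Your students will be reshaping a distribution before summarising it, which matters when the answer depends on sizes that the weighting plays down. With vesicles, this conversion typically gives a relative variance about 40% below the light scattering polydispersity index, probably by suppressing the tails. A uniformity check would therefore need the unconverted, number-weighted, iterative maximum-likelihood distribution.

You, however, want only the order of two fractions whose ranges don't overlap. A weighted mean must stay inside the range being averaged, so however much either distribution narrows, the two cannot swap places. Expect both methods to pick the 160–260 nm tube, even if their diameters differ, and run the class as planned.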